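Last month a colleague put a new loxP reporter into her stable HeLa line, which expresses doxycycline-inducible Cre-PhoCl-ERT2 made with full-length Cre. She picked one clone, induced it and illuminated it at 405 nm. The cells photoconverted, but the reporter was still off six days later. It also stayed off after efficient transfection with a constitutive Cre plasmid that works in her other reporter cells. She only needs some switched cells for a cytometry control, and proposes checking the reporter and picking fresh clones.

Her reading is sound, and she should go ahead with the reporter checks. Photoconversion without recombination casts doubt on the enzyme's layout when Cre sits between two PhoCl-ERT2 units and needs a cleavage on each side to escape. Her Cre is complete, has a free N-terminus and is attached through a single PhoCl, so that concern does not apply. The failure of constitutive Cre also points directly to the reporter, because that enzyme needs no release at all.

She should sequence the reporter plasmid to confirm that the loxP sites are intact and correctly oriented and that the fluorescent protein is properly encoded. She can then cotransfect it with constitutive Cre to see whether it lights up. If it does, her clone probably carries a silent, damaged or missing insertion. She should pick several new clones, test a portion of each with constitutive Cre, and expand those that respond.

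A single ERT2 allows considerable switching in darkness, but those cells will serve equally well as a positive cytometry control. She has no reason to rebuild the recombinase for this job.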